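When does a faint signal hide a plentiful target?

In electron micrographs, some antibody fragments attach to lone subunits of the HIV envelope protein but leave the closed, three-part assembly bare. The assembly contains the same subunits, so the likely explanation is that each covers its neighbour's binding site.

In Pseudomonas biofilms, fluorescent probes miss RNA that lies along DNA fibres outside the cells. Lightly digesting the DNA brings up the signal without adding any RNA. Both probes report only what they can reach.

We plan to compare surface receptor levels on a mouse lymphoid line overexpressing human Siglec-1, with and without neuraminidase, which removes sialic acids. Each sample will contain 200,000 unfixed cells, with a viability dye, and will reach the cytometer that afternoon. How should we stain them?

This treatment changes what surrounds the target, and uncovering a target can pass for making more of it. Siglec-1 binds sialic acids on its own cell. They shield it as DNA shields the RNA, so a susceptible antibody will suggest upregulation after digestion. Clone 7-239 is susceptible despite its nanomolar binding. Clone 7D2 changes little, although it too blocks ligand binding.

1. Incubate cells with 0.4 U/ml neuraminidase or buffer for one hour at 37 °C, and confirm reduced MAL-II lectin staining.
2. Titrate both clones on both groups, in separate tubes.
3. Subtract background and calculate each clone's treated-to-buffer ratio.
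4. Estimate abundance from 7D2, and read a rise confined to 7-239 as improved access.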